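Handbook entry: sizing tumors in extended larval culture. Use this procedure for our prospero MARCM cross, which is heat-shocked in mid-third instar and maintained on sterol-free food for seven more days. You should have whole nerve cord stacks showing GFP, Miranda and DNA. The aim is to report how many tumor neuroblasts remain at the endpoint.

A week's chase after late induction leaves these neuroblasts quiescent-like, and many lose GFP, mimicking regression.

1. Locate tumors using Miranda alone, because it persists in unlabelled cells.
2. Count every member of each contiguous supernumerary cluster, since GFP masks omit survivors.
3. Exclude solitary normal neuroblasts by position in age- and diet-matched controls, because shape is unreliable.
4. Report the GFP-positive fraction per condition, as no universal correction exists.
5. Confirm that uninduced cords lack clusters and young clones give matching counts, because the cluster rule remains unvalidated.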